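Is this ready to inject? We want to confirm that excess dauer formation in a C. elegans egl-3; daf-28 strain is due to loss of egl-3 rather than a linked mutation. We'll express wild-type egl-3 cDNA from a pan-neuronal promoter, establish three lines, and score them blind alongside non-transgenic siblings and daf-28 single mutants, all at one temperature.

You're supplying a secretory-pathway enzyme from a chosen tissue, and such proteins may work beyond the cells that make them. EGL-3 can suppress dauers even from intestine, where its key substrates aren't detected, possibly by being released. Findings vary among labs and phenotypes, so anyone claiming a normal site of action should check it by removing the enzyme from that tissue.

For this to mislead you, however, your conclusion would have to concern location. You're asking which gene is responsible. Whether the enzyme stays in neurons or travels across the animal, the cDNA restores EGL-3 and leaves any linked mutation as it was.

Go ahead and inject. If all three lines fall well below their siblings, towards the daf-28 level, report that wild-type egl-3 rescues the phenotype.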